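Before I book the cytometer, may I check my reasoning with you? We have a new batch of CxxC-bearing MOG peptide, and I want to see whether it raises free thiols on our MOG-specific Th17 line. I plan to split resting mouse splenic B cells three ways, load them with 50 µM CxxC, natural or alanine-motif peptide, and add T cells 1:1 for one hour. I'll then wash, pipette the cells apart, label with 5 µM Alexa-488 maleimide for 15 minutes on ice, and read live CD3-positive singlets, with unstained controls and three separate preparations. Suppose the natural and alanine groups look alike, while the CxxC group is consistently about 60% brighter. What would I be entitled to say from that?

Let's start with what the dye sees. Alexa-488 maleimide is charged, and on ice with live-cell gating it mainly reports accessible surface thiols. Taking CD3-positive singlets removes most attached B cells, so we are looking at the T cell surface.

Could the B cells supply the reducing activity? Presenting cells can release cysteine and thioredoxin, particularly once activated. But we have split the same resting B cells three ways, and both control peptides provide cognate contact. To explain our result, secretion would have to rise substantially within an hour and only with CxxC. That is unlikely, and the matching natural and alanine groups argue against an effect of simply altering the flank. Soluble thiols are also washed away before labelling.

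Could we be staining the peptide's own cysteines? Some peptide may adsorb to T cells or arrive with captured class II complexes. As a rough estimate, though, a lymphocyte has on the order of a million or more surface thiols, so a 60% rise needs hundreds of thousands more. Transfer of perhaps thousands of complexes falls well short. Adsorption is less tightly bounded at 50 µM, but washing works against it. We should also wash the loaded B cells before adding T cells, since leftover dithiol could reduce surfaces without being presented.

So we can say that this batch raises maleimide-accessible surface thiols on the Th17 line under these conditions, with about 60% more staining, and that the effect depends on the motif's cysteines. That is the expected behaviour of an active batch, and I would book the cytometer. We should subtract autofluorescence before quoting the percentage. We would not yet have identified the reduced proteins or shown catalysis at the synapse, and a claim of antigen specificity would need class II blockade or irrelevant T cells.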